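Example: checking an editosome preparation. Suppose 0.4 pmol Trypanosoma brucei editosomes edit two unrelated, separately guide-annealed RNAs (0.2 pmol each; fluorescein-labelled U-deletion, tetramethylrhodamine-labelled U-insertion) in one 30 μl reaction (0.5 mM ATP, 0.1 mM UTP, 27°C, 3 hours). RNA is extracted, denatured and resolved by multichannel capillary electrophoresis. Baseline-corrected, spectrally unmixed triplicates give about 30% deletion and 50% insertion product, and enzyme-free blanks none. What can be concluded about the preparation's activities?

I start with what this kind of assay relies on when it is run with a single substrate: a guide specifies the change, and a labelled product of the expected length reports it. Putting two substrates together adds the requirement that each keeps its own guide and its own signal. These RNAs are unrelated and were annealed separately, so guide exchange is implausible at 27°C. Their dyes are spectrally unmixed, and their products are resolved by length after denaturation. Residual bleed-through might contribute a few percent, but it could hardly create a 30% or 50% product peak. The empty blanks also show that the products depend on the preparation.

I next wonder whether the shared conditions suit both reactions. Insertion needs UTP, whereas deletion removes uridines, so UTP could favour re-addition and depress the deletion yield. The substrates might also compete for complexes. Either effect could shift the percentages, but it would have to suppress one reaction almost entirely to hide an activity, and both products are abundant. With 0.4 pmol of editosomes for 0.4 pmol of total RNA, there is also no large substrate excess to force competition, although not every complex need be active.

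I conclude that the preparation has both U-deletion and U-insertion activity, and that both operate in the same mixture under these conditions. The yields correspond to about 0.06 pmol of deletion product and 0.10 pmol of insertion product, so it passes as a functional check. Because these are three-hour endpoints on different RNAs, I would not read them as relative catalytic rates. Nor do they establish multiple turnover or show that an individual complex performs both reactions, since separate populations of complexes would give the same result.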